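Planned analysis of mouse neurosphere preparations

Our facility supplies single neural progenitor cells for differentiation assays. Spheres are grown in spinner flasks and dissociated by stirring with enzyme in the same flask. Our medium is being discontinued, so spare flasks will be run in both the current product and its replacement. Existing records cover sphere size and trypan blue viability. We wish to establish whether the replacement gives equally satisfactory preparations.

Preparations will be judged by the fraction of cells recovered, since trypan blue cannot score cells that have disintegrated. Before harvest, we will digest a well-mixed aliquot without stirring, matching the flask's enzyme exposure. Scaling its count to the remaining culture volume gives the expected total, and recovery equals 100% × harvested total / expected total. Values well below the current medium's range will fail regardless of viability. With exposure matched, we will investigate shear before overdigestion. This concern rests on limited experience with pluripotent aggregates, and the paired counts will show whether it applies to neurospheres.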